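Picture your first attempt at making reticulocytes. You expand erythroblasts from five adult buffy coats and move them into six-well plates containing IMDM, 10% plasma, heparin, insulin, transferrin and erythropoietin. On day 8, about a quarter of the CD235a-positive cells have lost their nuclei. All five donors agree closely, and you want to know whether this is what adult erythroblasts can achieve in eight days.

Those donors all shared one basal medium, so their agreement cannot tell you whether it held them back. IMDM differs from blood in its nutrients and salts, and 10% plasma does not make up for that. Replace it with human plasma-like medium, HPLM, and you can expect roughly twice the day 8 enucleation, with more cells as well.

The recipe is short. Add 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. Feed on days 3 and 6, and harvest around day 8.

The evidence comes from one laboratory, and the responsible ingredients are unknown, so check it yourselves. Divide cells from at least three donors between the two bases, keeping supplements, density and feeding identical. For each well, multiply the viable count by the enucleated fraction and divide by the number seeded. Choose the base with the higher yield.

Longer IMDM protocols can enucleate well. Until you have made the comparison, report your quarter as a day 8 result in IMDM, with the base as a likely limitation.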